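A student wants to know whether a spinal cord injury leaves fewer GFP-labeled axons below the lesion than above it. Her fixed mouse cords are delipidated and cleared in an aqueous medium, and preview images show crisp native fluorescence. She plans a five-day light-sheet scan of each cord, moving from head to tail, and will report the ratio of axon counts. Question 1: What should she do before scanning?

She should add 1% (w/w) EDTP, sold as Quadrol, to the matching solution, mounting agarose and chamber bath. It makes GFP brighter and more durable.

Question 2: Why could her ratio mislead otherwise, even with gentle illumination?

GFP dims with time at room temperature as well as with light. Axons below the lesion are scanned last, so faint survivors could be scored as lost.

Question 3: Can she assume complete protection?

No. It is partial, and evidence over days is largely qualitative. She should finish by rescanning and recounting her earliest tile.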